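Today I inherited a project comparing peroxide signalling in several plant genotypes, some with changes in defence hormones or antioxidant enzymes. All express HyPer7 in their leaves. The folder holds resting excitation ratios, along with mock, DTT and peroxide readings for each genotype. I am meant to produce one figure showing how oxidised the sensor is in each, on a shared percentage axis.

I cannot assume that DTT marks zero, because it can oxidise HyPer7 in redox-altered plants and make them look falsely reduced. How widely this happens is uncertain, so I will check every genotype against mock. Wherever DTT fails to lower the ratio, I need ascorbate peroxidase in the sensor's compartment, without DTT, validated against enzyme-free tissue. That supplies Rmin for 100 × (R − Rmin)/(Rmax − Rmin), with saturating peroxide in enzyme-free tissue supplying Rmax. Failing that, I will use wild-type endpoints throughout and say so. If maxima differ, I will simply divide by wild-type mock.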